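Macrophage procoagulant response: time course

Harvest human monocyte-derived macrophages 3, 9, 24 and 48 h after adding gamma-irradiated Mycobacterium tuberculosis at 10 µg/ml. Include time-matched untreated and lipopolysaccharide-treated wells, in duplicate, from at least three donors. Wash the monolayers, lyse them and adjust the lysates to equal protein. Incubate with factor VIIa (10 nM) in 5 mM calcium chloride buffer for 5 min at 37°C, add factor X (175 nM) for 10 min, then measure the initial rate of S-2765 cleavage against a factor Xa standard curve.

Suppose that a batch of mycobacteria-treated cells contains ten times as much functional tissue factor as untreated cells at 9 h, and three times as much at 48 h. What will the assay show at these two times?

I first wonder whether everything that turns the substrate yellow depends on tissue factor. A crude macrophage lysate contains proteases, the mycobacterial preparation could contribute others, and S-2765 is not perfectly selective for factor Xa. A constant background would compress the ratios, while an induced one could inflate them. To pull tenfold down to fivefold, though, a constant background would have to exceed the entire tissue factor signal of untreated cells. That seems unlikely. Tissue factor with VIIa activates factor X very efficiently, and each Xa molecule then cleaves many substrate molecules, whereas a protease attacking S-2765 directly gets no such amplification. Washing removes free bacterial material, and many lysosomal enzymes work poorly at the near-neutral pH used for Xa assays. Wells without VIIa, or with a blocking tissue factor antibody, would confirm that the background is small.

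I also ask whether the strongest sample could run out of reagent. Factor VIIa at 10 nM should far exceed the roughly picomolar tissue factor in such lysates. Factor X depletion would begin to matter once a few tens of nanomolar had been converted, which the Xa standard curve would reveal and dilution would fix. I see no particular reason to expect it here.

So I expect treated lysates to generate about ten times as much factor Xa as their time-matched controls at 9 h, and about three times as much at 48 h. Because the cells are lysed, these figures describe total functional tissue factor per unit protein, including any that was cryptic or intracellular.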